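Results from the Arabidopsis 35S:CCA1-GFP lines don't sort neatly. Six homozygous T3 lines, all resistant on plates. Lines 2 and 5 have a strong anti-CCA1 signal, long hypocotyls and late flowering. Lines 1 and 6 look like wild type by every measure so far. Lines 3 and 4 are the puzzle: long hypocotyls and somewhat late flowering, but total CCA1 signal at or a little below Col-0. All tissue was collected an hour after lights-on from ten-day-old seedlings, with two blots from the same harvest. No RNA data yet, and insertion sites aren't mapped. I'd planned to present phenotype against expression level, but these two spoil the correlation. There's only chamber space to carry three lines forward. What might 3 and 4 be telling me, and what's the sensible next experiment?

Lines 3 and 4 are probably working lines in which feedback hides the transgene at the time you sampled. Endogenous CCA1 peaks around dawn, and constitutive CCA1 represses the native gene. Total protein could therefore look normal or even low an hour after lights-on yet be far above Col-0 at dusk, enough to disturb the clock.

Silencing fits poorly, since CCA1 loss tends to give early flowering. Insertion effects are also unlikely to produce the same phenotype in two independent lines.

Before dropping any lines, I'd do this:

- Harvest all six and Col-0 at 1, 6, 12 and 18 hours after lights-on, in three biological replicates, using dim green light for dark collections.
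- Blot with anti-CCA1 and anti-GFP. Quantify the fusion separately, about 27 kDa above native CCA1, and check that it transfers well. A weakened native band at dawn suggests that the transgene is active.
- Save tissue for qPCR of GFP, native CCA1 using UTR primers, and TOC1.

Persistent evening protein with reduced native CCA1 and TOC1 transcripts would support this explanation. You could then plot phenotype against TOC1 repression as well as evening abundance, since total protein can understate activity. If the fusion is undetectable throughout, check the RNA, map the insertions and test cosegregation after a backcross.

Choose lines by detectable fusion and reproducible target repression, without requiring more total CCA1 than Col-0. If they pass, I'd carry forward line 2 or 5, plus 3 and 4, giving you one strong line and two independent intermediates. If your main claim needs replicated strong overexpression, take 2, 5 and 3 instead. Keep seed from all six.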